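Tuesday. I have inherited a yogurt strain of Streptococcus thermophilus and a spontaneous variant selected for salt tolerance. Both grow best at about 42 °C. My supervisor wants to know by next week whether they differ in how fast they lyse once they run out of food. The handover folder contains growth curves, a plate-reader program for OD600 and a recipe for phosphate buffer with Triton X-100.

What would matching curves in that buffer tell me? Triton permeabilizes membranes, so it might abolish the very difference I am after. Leaving it out could give me two nearly flat lines. I need warmth as a separate way of increasing lysis.

For lactococci I would cross detergent with 30 and 37 °C, watching plain buffer at 37 °C especially. Here the equivalent is the optimum and somewhat above, so I will try 42 and 47 °C, each with and without 0.05% Triton. **The warmer plain buffer is my key comparison.** This extrapolates from one lactococcal family, so I should pilot the temperature first.

I need three independent cultures each, taken at OD600 0.6, washed and reset to 0.7 in 50 mM potassium phosphate, pH 7.0. I will use one plate per temperature, read every 15 minutes and prolong sluggish runs. Blanked values go into 100 × (1 − ODt/OD0).

I will believe a within-condition gap if it exceeds culture scatter and repeats on Friday. Even then, it may not hold in yogurt.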